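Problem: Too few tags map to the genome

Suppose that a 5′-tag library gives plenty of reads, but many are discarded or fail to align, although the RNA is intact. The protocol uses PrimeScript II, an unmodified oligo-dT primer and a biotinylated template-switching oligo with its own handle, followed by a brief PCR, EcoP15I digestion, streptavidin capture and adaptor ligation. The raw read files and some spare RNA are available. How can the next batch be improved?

Only one of the two oligos is modified at its 5′ end. Expect an unmodified oligo-dT primer to produce byproducts containing its own sequence, even though the beads are meant to select the other end of the cDNA. Bench experience shows that 5′ biotin-TEG on this primer suppresses them. Sequencing more deeply would leave their share of the library unchanged.

First search the unfiltered reads for stretches of the oligo-dT primer's sequence in both orientations, since filtering may hide them. If they are rare, keep the primer and look elsewhere for the loss.

If they are common, split one RNA sample and prepare libraries with the plain primer and a 5′ biotin-TEG version. Use each version through both reverse transcription and the first PCR. Amplify the final libraries from the ligated adaptor and the switching oligo's handle, as biotinylated poly(A) ends can also bind the beads.

Adopt the modified primer if primer reads fall and usable tags hold up. Otherwise, examine primer concentration, cleanup and size selection.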